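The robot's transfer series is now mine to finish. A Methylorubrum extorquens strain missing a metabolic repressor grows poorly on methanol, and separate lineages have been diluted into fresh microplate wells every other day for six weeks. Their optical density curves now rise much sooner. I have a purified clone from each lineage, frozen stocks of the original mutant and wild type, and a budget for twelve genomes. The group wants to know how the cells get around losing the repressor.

Before ordering any sequencing, I need to passage wild type on the same robot so that I can sequence its descendants alongside these clones. Six weeks of transfers reward better growth in small wells on this medium, whether or not the repressor is missing. A gene mutated in every clone has very likely been selected, but that does not tell me what for. Meanwhile, true suppressors could be spread over several genes and sink to the bottom of a frequency table.

I will start independent wild-type lineages and match the medium, plates, temperature, lighting, dilution and duration. I will purify clones the same way even if their curves never change. The frozen wild type cannot replace them, because it never faced the selection.

My twelve genomes will be the two ancestors, six independent mutant descendants and four independent wild-type descendants. I will call variants, including large deletions, and remove those already in the relevant ancestor. Then I will compare backgrounds by gene, since the same advantage can come from different substitutions. Genes hit on both sides go down as probable adaptations to the transfer routine.

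Next I will arrange everything left by operon and pathway, keeping the single hits. Losing a repressor should leave something overactive, so I will favor lesions that converge on the activators of that response.

If a frequent gene is absent from the controls, I should remember that n controls miss it with probability (1 − f)^n, where f is its frequency among selected wild-type lineages. Four controls miss a gene with f = 0.25 about a third of the time. Sequencing only that gene in extra lineages is cheap, so I will start spares now.

I have little evidence about how often this confusion arises in our organism, and a shared change might aid rescue too. I will test whether the repressor's targets return toward normal expression, rebuild candidate and shared alleles alone and combined in the original mutant, and move the shared allele into wild type. I will measure growth before further evolution occurs, and only then call anything a suppressor.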